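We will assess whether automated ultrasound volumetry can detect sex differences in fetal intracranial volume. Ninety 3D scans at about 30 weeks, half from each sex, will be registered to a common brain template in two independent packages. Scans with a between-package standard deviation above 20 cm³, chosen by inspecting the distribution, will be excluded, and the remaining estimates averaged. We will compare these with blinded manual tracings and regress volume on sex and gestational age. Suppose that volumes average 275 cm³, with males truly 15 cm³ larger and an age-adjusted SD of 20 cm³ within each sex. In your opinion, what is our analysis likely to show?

Your analysis is likely to show that males have significantly larger intracranial volumes, by about 15 cm³ or 5.5%, and the manual tracings should show a similar difference.

With 45 fetuses of each sex and a residual SD of 20 cm³, the standard error of the difference is about 4.2 cm³. That gives an expected t of about 3.6, a 95% confidence interval of roughly 7–23 cm³ and power above 90%.

The exclusion cutoff is somewhat arbitrary, but to change the conclusion it would have to remove many scans or select volumes differently in the two sexes. An SD of 20 cm³ between two packages means that they disagree by about 28 cm³, or a tenth of the volume, so it mainly identifies failed registrations. These depend on image quality and fetal position much more than on sex. Even losing ten scans would raise the standard error only to about 4.5 cm³, leaving power near 90%. Any reasonable nearby threshold should lead to the same finding.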